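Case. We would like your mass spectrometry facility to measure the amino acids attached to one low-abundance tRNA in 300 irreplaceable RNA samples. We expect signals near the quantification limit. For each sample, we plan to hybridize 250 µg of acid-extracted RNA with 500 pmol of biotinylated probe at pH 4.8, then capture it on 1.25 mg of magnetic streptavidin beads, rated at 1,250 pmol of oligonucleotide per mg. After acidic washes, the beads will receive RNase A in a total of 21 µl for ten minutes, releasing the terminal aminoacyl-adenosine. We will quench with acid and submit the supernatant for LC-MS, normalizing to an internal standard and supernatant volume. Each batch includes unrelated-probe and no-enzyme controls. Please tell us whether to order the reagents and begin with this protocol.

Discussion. The chemistry looks right to me. Acid preserves the aminoacyl ester, and RNase A cuts after the last C of the CCA end, provided the probe leaves that end exposed. Capture capacity is ample too, since 1.25 mg of beads can hold about 1,560 pmol, three times the probe supplied.

But those beads are still there when the product is released, and 1.25 mg in 21 µl is a slurry of about 60 mg per ml. Would the pellet simply trap too much liquid? It should hold only a few microlitres, a modest loss that volume normalization can account for. Would the ester hydrolyse? Ten minutes is short if the digest stays mildly acidic, so I can drop that as well.

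The surface bothers me more. A trace of aminoacyl-adenosine, aromatic and positively charged at this pH, will meet a large area of protein-coated polymer carrying 500 pmol of polyanionic probe. Some could stick. RNase A is also cationic and binds single-stranded DNA, so the same surface could slow digestion. The acid quench might free bound product, but I cannot assume so, and it might also leach bead material that suppresses ionization. Beads beyond those needed for capture could therefore cost signal while adding no tRNA.

Would we notice? The unrelated-probe and no-enzyme controls should be blank whether recovery is excellent or terrible. An internal standard added after separation misses the loss, and even a perfectly matched one added earlier cannot lift a peak back above the quantification limit. I do not know that the loss will be large, but it is a credible risk, and these samples have no margin for even a twofold drop.

I will tell them to order only pilot quantities and hold the 300 samples. On expendable RNA with similar target abundance, they should keep the probe and digest volume fixed and compare roughly 0.4, 0.6 and 1.25 mg of beads in replicate, judging absolute aminoacyl-adenosine signal. The full order can follow for whichever amount gives the strongest reliably quantifiable peak.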